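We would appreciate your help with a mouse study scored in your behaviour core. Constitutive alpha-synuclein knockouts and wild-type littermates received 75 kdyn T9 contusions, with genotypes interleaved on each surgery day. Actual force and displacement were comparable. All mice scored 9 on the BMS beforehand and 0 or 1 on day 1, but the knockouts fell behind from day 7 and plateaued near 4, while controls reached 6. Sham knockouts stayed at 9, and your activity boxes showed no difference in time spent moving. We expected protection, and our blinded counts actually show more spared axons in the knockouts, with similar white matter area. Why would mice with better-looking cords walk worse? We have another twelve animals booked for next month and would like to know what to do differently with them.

Our best bet is that the knockouts' stepping circuits survive but lack dopamine drive. Alpha-synuclein helps regulate dopamine release, and injury probably makes stepping more dependent on it, exposing a weakness that shams and activity boxes miss. That is unproven, but your controls make unequal injury, baseline weakness and inactivity unlikely.

Next month, run six mice per genotype with the same injury and interleaving, with approval for the additions below. That should show a two-point gap again if your SD is near one, but is too few for treatment arms. On days 7 and 14, score everyone, inject the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally) to bypass dopamine release, and rescore blind 15 minutes later, noting plantar stepping. Measure movement time for 10 minutes with and without drug. Use only drug-free scores for the recovery curve, and judge protection by histology.

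Transient improvement confined to knockouts, without increased activity, supports weak drive without proving dopamine deficiency. Controls have less room to improve, so confirm later with vehicle groups and similarly impaired controls. Equal improvement suggests nonspecific facilitation. No response leaves dose (pilot 0.1 to 2 mg/kg) and these explanations open:

- Spared axons may connect or transmit poorly. Stain existing L1 to L5 tissue for serotonin fibres and synaptic markers around ChAT-positive neurons. Fewer contacts would suggest failed reinnervation, while normal numbers would leave a release defect open.
- The axons may conduct poorly. White matter area can hide thin or missing myelin, so check neurofilament with MBP, and nodes with Caspr.
- The counts may include ascending fibres, sprouts or slowly degenerating profiles. Recount by region, concentrating on ventral and ventrolateral white matter rostral and caudal to the lesion.
- Spasms may be disrupting stepping. Review any videos and the individual BMS items, since a score of 4 means only occasional plantar steps.

Do the staining before next month. Add video at baseline and days 7, 14, 28 and 42, and if the agonist fails, finish with motor evoked potentials and H-reflex testing.

Stimulate above and below the lesion, using single pulses and trains. Delayed responses only from above would favour a conduction problem, while normal latency with excessive fading during trains would favour synaptic failure. Weaker rate-dependent depression of the H-reflex would support spasticity.

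If recording isn't available, use retrograde tracing from the lumbar cord to test whether the extra axons actually reach it.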